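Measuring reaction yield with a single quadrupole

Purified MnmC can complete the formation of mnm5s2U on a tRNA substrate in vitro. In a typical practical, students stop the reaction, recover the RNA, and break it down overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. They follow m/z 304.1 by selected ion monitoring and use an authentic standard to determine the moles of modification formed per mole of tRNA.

A complete reaction may appear unfinished in this assay. The workup can liberate some mnm5s2U as a compound of unknown structure, 154 Da heavier, which falls outside the monitored channel. This can happen even with almost no dinucleotide left and full recovery of added nucleoside.

Reinject with channels at 458.1 for that compound, 304.1 for the nucleoside and 610.1 for the resistant dinucleotide, keeping all open throughout the separation. Run the enzymes alone as a blank, and check isotope patterns and modified-base fragments on a tandem instrument.

Yield equals Σ(area/response factor) over the three forms, divided by moles of tRNA. The standard provides just one of those factors, and using it for all three gives a semiquantitative yield.

Only one laboratory's qualitative observations underlie this precaution. Test it by altering digestion length and enzyme quantity, preferably alongside a known amount of modified oligonucleotide, and watching whether the sum is conserved. One channel suffices if the others are negligible. Otherwise, without further calibration, state the free-nucleoside yield as "at least" that value.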